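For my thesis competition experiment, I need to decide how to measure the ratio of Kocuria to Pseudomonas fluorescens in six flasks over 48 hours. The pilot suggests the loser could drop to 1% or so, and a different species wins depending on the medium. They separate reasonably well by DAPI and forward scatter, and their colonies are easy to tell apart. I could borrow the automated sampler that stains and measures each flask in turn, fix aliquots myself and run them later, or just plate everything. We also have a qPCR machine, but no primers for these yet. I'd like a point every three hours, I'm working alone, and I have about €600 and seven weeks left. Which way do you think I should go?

I'd fix aliquots and run them later. Your 102 samples should fit into two or three cytometer sessions, though check the fees. Fix in 2% formaldehyde for 30 minutes, wash, refrigerate, and stain together. Collecting 50,000 cells gives about 500 events at 1%.

First test pure cultures and 1:99 mixtures both ways, because gate overlap sets your detection limit, and check for Kocuria clumping. Run samples grouped by medium, with blanks between groups. Plate at 0, 24 and 48 hours as a cross-check.

The catch is two broken nights, so allow six-hour overnight gaps if the pilot supports that. I'd skip the sampler: shared staining chambers and tubing can carry over a few percent of each sample despite washing, so one flask's winner could swamp the next flask's 1% loser. Borrow it only if a week's testing shows carryover far below 1% in blanks and agreement with manual preps over consecutive runs.

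Plating everything is laborious and imprecise at 1% without selective agar, and developing qPCR would eat your time and budget.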